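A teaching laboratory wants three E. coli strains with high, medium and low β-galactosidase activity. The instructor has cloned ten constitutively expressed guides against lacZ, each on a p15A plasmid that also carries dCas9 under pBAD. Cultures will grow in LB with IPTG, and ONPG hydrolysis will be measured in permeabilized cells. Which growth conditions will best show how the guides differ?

Most people would first add 0.2% arabinose to make dCas9. Consider, however, what produces the reading.

Let A be full enzyme activity, s the fraction surviving any repression by the sugar, g the fraction surviving the guide, and b the assay background. The no-guide control reads As + b and a guide strain reads Asg + b, so:

Apparent knockdown = (As + b) / (Asg + b).

This approaches the true value, 1/g, only while Asg is well above b. Arabinose can make s small for a catabolite-sensitive gene, pushing the ratio toward one despite the matched control. Subtracting background leaves mostly noise. Using a sugar-free control instead credits the sugar's effect to the guide.

Therefore, omit arabinose from the outset, making s equal one. Leakage from pBAD can still bring g to roughly 0.01.

That expectation comes from gusA, so check it for lacZ. Assay a few promising guides with IPTG, alongside the no-guide strain with and without IPTG. If good guides approach the uninduced level, rank all ten this way. Only if all are weak should you titrate arabinose from very low doses, keeping control activity intact.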